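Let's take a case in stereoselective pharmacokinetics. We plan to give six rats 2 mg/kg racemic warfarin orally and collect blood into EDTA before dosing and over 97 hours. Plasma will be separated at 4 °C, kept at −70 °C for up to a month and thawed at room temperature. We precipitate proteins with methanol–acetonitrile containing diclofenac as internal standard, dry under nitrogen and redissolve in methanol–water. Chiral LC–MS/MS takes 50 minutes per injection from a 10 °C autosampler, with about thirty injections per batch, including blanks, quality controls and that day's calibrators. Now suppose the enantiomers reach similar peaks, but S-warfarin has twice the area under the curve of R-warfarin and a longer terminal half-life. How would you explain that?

My first question is what the samples experience that the day's calibrators don't: a month frozen and a thaw. Late injections also wait about 25 hours. Diclofenac wouldn't correct for warfarin degrading, but to create this result, about half the R would have to vanish selectively while peak samples were spared. Warfarin is stable under these conditions and doesn't readily racemise. Plasma is chiral, but lacks the liver's oxidising machinery, and both enantiomers wait in the same vial, so any small loss should cancel in their ratio.

Ion suppression needn't cancel, since the enantiomers and diclofenac elute at different times. However, calibrating each enantiomer in plasma absorbs most of that, and a remaining proportional bias would scale peak and area together without changing half-life. That doesn't match the pattern.

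I therefore read this as real stereoselective elimination. Each enantiomer was dosed at 1 mg/kg, so twice the area means S-warfarin has half the apparent oral clearance. Similar peaks fit similar absorption and distribution, and the longer half-life fits slower hepatic metabolism of S, possibly helped by tighter albumin binding. Humans clear S faster, through CYP2C9, but rats have different P450 enzymes, and faster removal of R is the expected direction.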